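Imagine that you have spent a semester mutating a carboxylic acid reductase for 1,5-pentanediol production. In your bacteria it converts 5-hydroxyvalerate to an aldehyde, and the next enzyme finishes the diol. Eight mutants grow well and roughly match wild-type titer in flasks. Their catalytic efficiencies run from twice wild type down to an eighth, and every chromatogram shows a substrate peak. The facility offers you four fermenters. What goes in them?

Wild type gets the first, and your best flask producer gets the second. To fill the others, put each mutant's constants into v = kcat × S/(Km + S), trying substrate concentrations across the range the cell might contain. Give the third fermenter to the slowest of the eight. Give the fourth to a mutant in the longest stretch of rates still untested.

Why spend a vessel on a poor catalyst when substrate is left over? Because that peak has two possible histories. The acid may never have reacted, or it may have become aldehyde, found the next enzyme saturated, and been oxidized back. In the second case, more speed burns more cofactor and exposes the cells to more aldehyde. You may see that damage only when the fermenter raises the flux, and three fast mutants could all suffer it together.

The case for the slow mutant comes from scant data, with aldehyde buildup inferred. So watch whether it reaches higher density with more diol and less acid, assay the aldehyde if possible, and rerun it before you believe it.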